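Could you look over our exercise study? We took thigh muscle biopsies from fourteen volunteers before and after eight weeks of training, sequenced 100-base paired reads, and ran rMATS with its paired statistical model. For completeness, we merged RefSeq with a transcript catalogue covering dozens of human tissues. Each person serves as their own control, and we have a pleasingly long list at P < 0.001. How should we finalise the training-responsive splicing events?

What catches my eye is the catalogue of dozens of tissues, when you sequenced only muscle. rMATS makes event templates from those transcripts, including ones muscle never produces. They can add many significant calls, some real and some structurally absent. Pairing handles differences between people, but neither pairing nor your strict cutoff establishes that two paths exist.

Keep your alignments and repeat the analysis with isoforms supported either before or after training. Join the results on coordinates, remembering that path labels may swap, and mark calls exclusive to the merged catalogue.

Put most of your effort into verifying the two paths separately. Each should fit a whole transcript known from muscle long reads or other independent muscle evidence. Failing that, combine both time points and demand split reads at every defining junction, which means all three for a cassette exon. Retain marked calls that pass.

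For each annotation, report unsupported calls divided by significant calls at several read minimums. These checks have not been formally validated, so confirm your headline events by RT-PCR.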